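How far does the word "specific" travel? In fruit flies, a genetic driver sold on its brain expression may also label the nerve cord. Activating it can produce extra sleep followed by a dip, and the dip, easily attributed to the brain target, probably comes from cord neurons.

In mice, a marker rule that adequately identifies dendritic immune cells in the small intestine also admits unusual macrophages in the colon. The dendritic cells then seem more numerous than they are, and acquire the macrophages' apparent functions.

Both claims of specificity hold only for the places that were examined.

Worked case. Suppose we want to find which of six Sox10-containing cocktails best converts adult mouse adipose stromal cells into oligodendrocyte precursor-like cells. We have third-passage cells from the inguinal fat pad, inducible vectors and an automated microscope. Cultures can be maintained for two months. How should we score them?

We must recognise a cell type in material where its markers have not been surveyed. Any bystanders that share a marker will be added to the total, making the procedure look more successful than it is.

The likely bystanders, equivalent to the cord neurons and macrophages, are untreated or partly changed stromal cells. In rat adipose cultures, Sox10 alone induces O4 and proliferation without full conversion, and MBP, MOG, CNPase and O1 are detectable from the outset. If mouse cells behave likewise, these stains will promote inadequate cocktails. That is a suspicion to test.

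In rat, the answer is myelin-associated glycoprotein (MAG) plus morphology, scored no sooner than three to four weeks. MAG starts absent and rises unusually early. For mouse, pilot vector-only, Sox10-only and Sox10–Olig2–Zfp536 wells at two, four and six weeks. Reject any marker widespread in either control. If MAG passes, and positive cells also express endogenous Olig2, rank by the percentage of small, branched, MAG-positive cells at a time when the pilot shows them.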